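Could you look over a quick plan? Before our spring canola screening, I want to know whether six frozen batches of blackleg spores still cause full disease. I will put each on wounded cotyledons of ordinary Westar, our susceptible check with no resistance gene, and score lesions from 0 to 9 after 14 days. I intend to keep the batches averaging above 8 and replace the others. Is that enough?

Cotyledon scores reflect the host's background as well as any resistance gene it carries. That matters when Westar-derived lines carry LepR1 or LepR2, because their weakened response sometimes makes avirulent isolates look virulent. High scores on those lines need a retest with the same gene in Topas, beside the susceptible parent.

Your Westar has no resistance gene response to weaken, and you are asking only whether the spores cause disease. A high score answers that directly. Go ahead, keep the batches that exceed 8, and replace the rest.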